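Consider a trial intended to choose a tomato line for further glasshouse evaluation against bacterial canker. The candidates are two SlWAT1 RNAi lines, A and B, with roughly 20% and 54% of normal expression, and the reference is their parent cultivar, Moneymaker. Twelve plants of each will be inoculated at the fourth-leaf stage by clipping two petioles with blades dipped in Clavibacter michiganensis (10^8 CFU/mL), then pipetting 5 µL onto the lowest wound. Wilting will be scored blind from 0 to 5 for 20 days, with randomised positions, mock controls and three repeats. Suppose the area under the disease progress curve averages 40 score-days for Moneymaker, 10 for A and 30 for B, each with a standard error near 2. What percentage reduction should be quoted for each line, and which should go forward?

I'll start with the sizes. Line A is 30 score-days below Moneymaker and B is 10 below, while each difference has a standard error of about 2.8. The 20 score-day gap between the lines is about seven standard errors, so their order is clear.

Could the challenge or the scale saturate? The 5 µL drop delivers about 500,000 CFU, plus whatever the blades carry. That is a heavy dose, but it evidently hasn't overwhelmed the differences. If wilting begins around day 8, the largest possible area is roughly 60 score-days, so some Moneymaker plants averaging 40 may reach a score of 5 before the end. That ceiling would tend to understate the protection. It could not reverse the ranking.

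I also wonder whether leftover expression hides part of what losing SlWAT1 would do. It could, particularly for bacterial growth, since plants can wilt less while still carrying large populations. That would matter if I were predicting a knockout's behaviour or claiming that the gene has no effect on bacterial multiplication. Here, though, the candidates are the RNAi lines themselves, and their residual expression is part of what is being evaluated. Knockdowns of about 80% and 46% also fall in the same order as the protection, although two lines cannot establish a dose response.

Finally, WAT1 affects auxin handling and secondary walls, so stronger silencing might reduce growth, and smaller plants might wilt differently. Stunting would have to be severe to explain a fourfold difference or disqualify A, and it would be obvious in the mock plants.

I would quote a 75% reduction in area under the disease progress curve for A and 25% for B, relative to Moneymaker, with standard errors of roughly 5 and 6 percentage points. Line A should go forward, with the result described as reduced wilting and with bacterial load, growth and yield measured at the next stage.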